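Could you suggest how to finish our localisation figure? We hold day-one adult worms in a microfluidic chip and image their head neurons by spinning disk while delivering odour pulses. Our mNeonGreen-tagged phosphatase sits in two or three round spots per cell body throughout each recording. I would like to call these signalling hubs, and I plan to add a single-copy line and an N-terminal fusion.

Both additions could preserve an artefact. Despite being monomeric in vitro, mNeonGreen itself can form largely immobile foci in these cell bodies, strongly when overexpressed and faintly at single copy. Image mNeonGreen alone in your chip, matching promoter, expression, neurons and age. Also rebuild the fusion with mEYFP (A206K), which stays diffuse by itself, and compare both fusions at similar, near-native levels. Believe spots that survive the swap, are missing from the tag-only control and match antibody staining. Evidence on the artefact is sparse, so your spots may yet be genuine.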